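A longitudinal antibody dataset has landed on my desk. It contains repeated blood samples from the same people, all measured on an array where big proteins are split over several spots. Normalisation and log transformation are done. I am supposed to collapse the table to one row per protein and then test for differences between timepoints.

Picking the strongest spot is tempting, but what if it starts near its ceiling and stays there? I would report stability however much its weaker neighbours rose, and looking for changes of winner would reveal nothing. First I'll check whether each protein's spots track together, averaging within-person correlations over time and plotting the poorly correlated ones. If a dominant spot sits still while others move, my score becomes the mean of every spot's log signal, including the dominant one. This pattern has little documentation, so I need to see it before acting.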